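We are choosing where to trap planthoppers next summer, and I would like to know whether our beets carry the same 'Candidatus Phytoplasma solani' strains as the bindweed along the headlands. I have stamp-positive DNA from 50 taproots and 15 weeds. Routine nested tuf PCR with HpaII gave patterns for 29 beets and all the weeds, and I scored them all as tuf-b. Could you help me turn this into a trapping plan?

Establish that match before placing traps. Your 21 untyped beets could carry other strains, and any apparent tuf-b could be tuf-d.

Standard tuf primers often miss beet infections, so reamplify those 21 extracts, plus any weak ones, using fusAF1/tufBR1 and then fusAF2/tufBR1. Most will probably yield products. Next, digest all beet and weed products with TaiI at 65°C and, separately, HpaII at 37°C, alongside references made with corresponding primers. Compare stamp sequences too. Shared genotypes support trapping at the bindweed, whereas tuf-d found only in beets argues for searching more widely.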